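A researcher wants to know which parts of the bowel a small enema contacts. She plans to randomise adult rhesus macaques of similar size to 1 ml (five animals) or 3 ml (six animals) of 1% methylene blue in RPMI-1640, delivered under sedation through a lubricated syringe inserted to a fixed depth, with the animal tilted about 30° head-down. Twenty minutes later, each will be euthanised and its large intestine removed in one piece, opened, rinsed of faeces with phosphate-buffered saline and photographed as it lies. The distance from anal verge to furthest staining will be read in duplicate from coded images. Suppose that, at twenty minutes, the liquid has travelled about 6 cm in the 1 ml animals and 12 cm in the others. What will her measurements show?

I first wonder whether the stain stays where the liquid went. Methylene blue is cationic and binds mucus and mucosa, so twenty minutes at 1% should leave a mark that survives a saline rinse. Free dye could shift during dissection, but brief contact with diluted runoff should stain much more faintly. Rinsing towards the anus would limit that further.

Excised bowel can also shorten or stretch. I would roughly allow 10–20% for tissue laid out without tension, acting similarly in both groups. That could move the readings by a centimetre or two, whereas erasing the difference would take a twofold distortion in one group alone.

Could gut bacteria hide the leading edge by reducing the dye to its colourless form? They can reduce it, but 1% is about 30 mM, a heavy load to bleach in twenty minutes, and opening the bowel to air favours reoxidation. I don't expect that to shorten the visible stain appreciably.

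I expect her measurements to show staining to about 6 cm after 1 ml and about 12 cm after 3 ml, with some scatter and patchiness around faeces. They should fairly reflect that the larger volume reaches roughly twice as far by twenty minutes.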